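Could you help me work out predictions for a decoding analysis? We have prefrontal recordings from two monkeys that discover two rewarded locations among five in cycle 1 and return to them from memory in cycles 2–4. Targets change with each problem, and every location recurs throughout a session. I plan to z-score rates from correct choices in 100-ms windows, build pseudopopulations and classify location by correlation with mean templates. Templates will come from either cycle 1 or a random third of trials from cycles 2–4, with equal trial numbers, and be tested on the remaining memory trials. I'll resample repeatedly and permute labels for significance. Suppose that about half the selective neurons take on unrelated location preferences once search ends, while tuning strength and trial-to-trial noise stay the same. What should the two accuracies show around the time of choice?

A template classifier succeeds when the test pattern resembles the training pattern for the same location. Templates from cycles 2–4 describe the code present in the test trials, so every selective neuron contributes. Templates from cycle 1 describe that code correctly for only about half of those neurons. The rest contribute unrelated preferences, which favor no location on average but add errors. The expected match between template and test tuning therefore falls by roughly half.

One concern is that training and test trials share cycles only in the within-phase analysis, which might raise its accuracy without any change in code. For this to matter, trials would need to share fluctuations that predict location and are absent from cycle 1. Slow drift can become associated with location because targets stay fixed within a problem, but cycle 1 belongs to those same problems and lies only a few trials away. Each location also recurs throughout the session, which averages out much of the drift. A fluctuation confined to one cycle affects choices of two different targets, and pseudopopulation assembly further dilutes it. With separate test trials, any advantage should be small beside the loss of half the matching tuning.

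Poorer search templates could also produce a gap, but equal trial numbers, tuning strength and noise make the two sets equally precise here.

Around the time of choice, both accuracies should rise above the 20% chance level, with memory-trained templates clearly outperforming cycle 1 templates. The stable neurons keep cross-phase decoding above chance, while the remapped neurons create the gap. As a rough illustration, a within-phase accuracy of 70% would go with a cross-phase accuracy of about 40–45%. The exact values depend on population size and noise, and the gap could narrow near ceiling, but this pattern would correctly reflect a partial change in the location code.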